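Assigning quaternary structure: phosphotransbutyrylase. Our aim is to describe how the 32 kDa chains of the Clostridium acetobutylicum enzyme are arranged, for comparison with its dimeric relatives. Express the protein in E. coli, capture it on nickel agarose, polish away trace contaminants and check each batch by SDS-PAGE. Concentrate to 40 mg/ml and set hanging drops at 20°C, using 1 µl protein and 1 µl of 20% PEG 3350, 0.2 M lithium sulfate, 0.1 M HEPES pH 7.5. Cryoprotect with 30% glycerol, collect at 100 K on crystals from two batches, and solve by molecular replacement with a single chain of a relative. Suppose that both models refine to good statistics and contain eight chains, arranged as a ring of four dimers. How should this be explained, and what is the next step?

My first question is whether crystallisation could have built this ring from free dimers. At 40 mg/ml the chains are at about 1.25 mM, and PEG adds crowding, so even weak contacts could be populated, and two batches grown alike would share that bias. But ordinary packing tends to give extended rows and layers. A closed ring needs a repeated contact with just the right angle to return to its start after four dimers. Eight chains in an asymmetric unit would mean little, whereas that closure is good evidence of an evolved assembly. Searching with a single chain also means that the arrangement was not imported from the relative.

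Could something I added supply the contact? Leached nickel can bridge histidine tags, and sulfate, at 0.1 to 0.2 M, can occupy phosphate sites or link basic patches. To explain the ring, either would have to hold all four junctions together, which should leave conspicuous density between otherwise meagre protein surfaces. Tags are usually disordered, polishing removes most free nickel, and sulfate in an active site would be unsurprising. HEPES and lithium are poor bridging agents. Glycerol and cooling arrive after the lattice has formed, so they may shift contacts slightly but will not assemble rings. Concentrating could produce aggregates, though hardly uniform ones, and SDS-PAGE dissociates the complex, so a 32 kDa band cannot argue against it.

I would therefore explain the enzyme as an octamer of about 256 kDa, a tetramer of dimers, probably retaining its relatives' dimer and adding a second interface. Next I would run SEC-MALS over a dilution series in buffer without PEG or sulfate, expecting about 256 kDa plus tags, rather than 64 kDa. Alongside that, I would measure the buried area between dimers, check the junctions for tags or ions, and compare those residues with the dimeric relatives to see what allows the ring to form.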